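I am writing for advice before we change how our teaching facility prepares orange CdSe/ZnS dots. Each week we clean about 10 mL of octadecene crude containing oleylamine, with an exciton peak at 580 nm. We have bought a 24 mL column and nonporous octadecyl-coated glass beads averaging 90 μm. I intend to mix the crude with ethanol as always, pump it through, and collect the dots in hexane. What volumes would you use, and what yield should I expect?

Change your loading solvent to methanol before tuning any volumes. Your beads retain dots inside an adhering layer of oil, and methanol preserves that layer because the two are immiscible. Ethanol reduces it and creates aggregates that will not stick unaided, so expect worse capture, by an uncertain amount.

1. Shake crude, beads and methanol under an ultraviolet lamp, and make sure the orange glow ends up on the beads.
2. Find VE, the volume carrying 99.5% of an injected dye's integrated signal out of your column.
3. Prime with methanol, then load 2 mL of crude with methanol at up to 10 mL/min, filling at most three quarters of the bed.
4. Run about 2 VE of methanol.
5. Now exploit ethanol's stronger extraction with about 0.5 VE, using less if dots bleed through.
6. Collect the glowing fraction in hexane.

Plan on five cycles of around ten minutes, returning roughly four fifths of your dots. That estimate rests on a single formulation, so verify it by dividing product absorbance times volume by the feed's, correcting both exciton readings for dilution.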